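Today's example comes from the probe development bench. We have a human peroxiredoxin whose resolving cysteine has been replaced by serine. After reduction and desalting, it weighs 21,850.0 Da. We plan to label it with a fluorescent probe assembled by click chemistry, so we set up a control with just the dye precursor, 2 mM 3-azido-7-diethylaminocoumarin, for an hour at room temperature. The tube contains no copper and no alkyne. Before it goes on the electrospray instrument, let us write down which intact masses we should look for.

Most of you wrote 21,850.0 and stopped, because nothing in the tube can click. But this protein has a very reactive thiol, and such a thiol can attack an aryl-type azide directly. Nitrogen gas leaves, and the dye stays attached as a sulfenamide. With millimolar azide, an hour is long enough.

So your table needs three rows. The first is unmodified protein at 21,850.0, which may not be the largest peak. The second is the sulfenamide, whose shift is the average azide mass minus 28.01 Da. Here, 258.28 minus 28.01 gives +230.27, so write 22,080.3. The third is sulfur loss, at −32.06 Da, or 21,817.9. Start your deconvolution window well below the parent, or you will never see that one. Take care not to call it dehydroalanine, which is −34.08 Da, at 21,815.9. You need no row for addition of the whole dye with its azide intact.

How do we check the assignments? Run protein with solvent alone, and protein whose thiol was blocked before the dye went in. If both new peaks require the free thiol, neither sample will show them. Next, soften the source conditions. Nobody has settled where the sulfur loss comes from, and it may be adduct breaking apart in the gas phase. If that peak falls as the adduct rises, fragmentation is likely, and counting only the adduct understates the modification. Then run a time course at your working concentration. You need it because the evidence rests on one unusually reactive cysteine and one azide. It tells you what to look for, but it does not give amounts or establish the same behavior for alkyl azides, ordinary cysteines or micromolar labeling.

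Finally, change the control. The precursor carries a reactive group that your finished triazole probe lacks. To test the fluorophore itself, use the corresponding aminocoumarin.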